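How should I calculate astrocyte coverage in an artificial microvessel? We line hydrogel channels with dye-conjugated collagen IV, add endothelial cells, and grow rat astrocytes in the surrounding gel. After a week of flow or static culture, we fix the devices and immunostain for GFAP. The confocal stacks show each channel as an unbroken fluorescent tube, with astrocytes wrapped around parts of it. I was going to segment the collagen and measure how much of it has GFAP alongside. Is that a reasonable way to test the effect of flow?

Yes, your plan suits these devices.

The setting where a collagen IV outline causes trouble is immunostained sections of perfusion-fixed adult rat brain. There, stretches with the densest GFAP often stain faintly or not at all for collagen IV. They get left out of the mask, which pulls coverage down. Poor antibody access might be responsible, although that is untested.

Your collagen carries its own dye, so seeing the wall does not depend on immunostaining. You also see a complete tube, including the parts under astrocytes. The surface you want to measure is all there, and you can proceed in the ordinary way.

1. Acquire stacks with the same settings for both conditions, choosing positions along the channels without looking at GFAP.
2. Segment the collagen signal and take the outer face of each tube as the vessel surface. Exclude any artificial end caps that the software adds at the image borders.
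3. Segment GFAP separately, using one thresholding rule throughout. Keep it out of the vessel mask, or the denominator will depend on the signal you are measuring.
4. Find processes that clearly lie against the wall and measure their offset from the collagen surface. Use this to set a single contact distance for all devices.
5. Calculate coverage as 100 × surface area within the contact distance of GFAP / total vessel surface area, summing the areas over each device's fields before dividing.
6. Compare flow with static culture, treating independently prepared devices as your replicates.

Call the result GFAP-positive coverage when you write it up, because GFAP does not fill every fine astrocyte process. The two channels you already have are enough for this analysis.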